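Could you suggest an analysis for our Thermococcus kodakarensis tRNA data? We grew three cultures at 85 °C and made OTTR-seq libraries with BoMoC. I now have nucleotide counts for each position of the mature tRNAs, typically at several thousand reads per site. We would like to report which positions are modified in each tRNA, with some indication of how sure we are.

Use two rate thresholds: above 10% where the reference is G or C, and above 5% where it is A or U. High-confidence sites must also reach Benjamini–Hochberg adjusted p < 0.05 against their base's 75th percentile rate. Label significant sites below the thresholds moderate-confidence.

Your tRNAs are GC-rich, and G/C background frequently tops 5%. At your depth, such noise can pass that test in all three cultures, so using 5% throughout would inflate your map. The thresholds lack a measured error rate, so check them against per-base plots of presumably unmodified positions.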